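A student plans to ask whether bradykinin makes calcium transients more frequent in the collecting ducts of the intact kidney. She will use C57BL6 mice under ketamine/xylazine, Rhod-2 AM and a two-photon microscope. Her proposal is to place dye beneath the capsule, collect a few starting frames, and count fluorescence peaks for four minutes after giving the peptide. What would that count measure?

A peak is counted only if it occurs and the cell holds enough dye to reveal it. Assume, as a simple model, that spontaneous and treatment-related events add at steady rates. The expected count over time T is then N = pT(s + v + d), where p is detection probability, s the spontaneous rate, v the injection's contribution and d the peptide's.

Dye beneath the capsule leaves p near zero in collecting ducts, and sulfinpyrazone does not rescue it. She should deliver 10 µM Rhod-2 AM by tubular or interstitial micropuncture, at 5–10 nl/min for 15–20 minutes. Selecting bright cells lets her approximate p as one.

Next, s cannot be ignored, because some cells produce roughly threefold peaks without treatment. A few frames cannot estimate their rate, but a matching four-minute baseline can. Subtraction gives (N after − N before)/T = v + d.

Repeating this in vehicle-injected mice estimates v, leaving d. She should average cells within each mouse and conclude that bradykinin increases frequency only if its increase exceeds the vehicle's.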